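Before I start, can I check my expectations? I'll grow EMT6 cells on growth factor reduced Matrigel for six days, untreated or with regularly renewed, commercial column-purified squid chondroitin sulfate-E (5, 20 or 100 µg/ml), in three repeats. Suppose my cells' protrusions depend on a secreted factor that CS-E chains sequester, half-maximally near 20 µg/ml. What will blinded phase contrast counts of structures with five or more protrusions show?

I'll start with how much factor stays free. With simple binding and half-maximal sequestration near 20 µg/ml, I estimate that roughly 80%, 50% and 17% remains available at 5, 20 and 100 µg/ml. Regular renewal should keep those proportions fairly steady over six days.

Could the Matrigel defeat this? Laminin and other matrix proteins can bind sulfated chains, and the gel's own heparan sulfate could compete for the factor. To erase the effect, though, the gel would have to remove most of the CS-E or hold the factor out of its reach. With a hydrated gel and repeated doses at these concentrations, I think a modest shift in potency is much more likely.

I also wonder whether a contaminant, or slower growth, could reduce protrusions independently. A contaminant would need to be quite potent to dominate in column-purified material, and nothing here suggests one. Smaller structures might carry fewer protrusions, so I'd note their size and express the counts as a fraction of all structures, but I see no reason for this to reverse the trend.

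I therefore expect a dose-dependent fall in structures with five or more protrusions. Untreated cultures should score highest, 5 µg/ml should give a small and possibly unresolved decrease, 20 µg/ml a clear one, and 100 µg/ml the fewest, with mostly rounder, more compact structures. Because five protrusions is a threshold and signalling need not track free factor linearly, the count need not halve at exactly 20 µg/ml.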